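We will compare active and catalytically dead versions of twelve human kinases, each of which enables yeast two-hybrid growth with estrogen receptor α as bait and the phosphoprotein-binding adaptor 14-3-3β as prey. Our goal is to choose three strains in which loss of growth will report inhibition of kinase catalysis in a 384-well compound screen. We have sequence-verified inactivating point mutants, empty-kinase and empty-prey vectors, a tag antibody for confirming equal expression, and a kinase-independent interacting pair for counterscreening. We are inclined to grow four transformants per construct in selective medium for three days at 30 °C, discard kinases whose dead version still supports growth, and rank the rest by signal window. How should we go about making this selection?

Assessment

Two-hybrid growth normally signals an interaction because the bait cannot activate transcription alone. Estrogen receptor α, however, has its own activation domain, which works in yeast and is stimulated by phosphorylation. A kinase could therefore switch on your reporter without 14-3-3β, and its dead version would still fail to grow. That would undermine a claim about the interaction, but you only need growth to depend on catalysis, which it still would. Such a strain remains usable.

A kinase could also bridge bait and prey physically, since many kinases bind 14-3-3 proteins. If bridging needs no catalysis, the dead version will grow and you will discard it. An unstable mutant could slip through that test, but your tag antibody will expose it.

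Some active human kinases slow yeast growth, so an inhibitor might relieve that burden while turning down the reporter. Under tight selection, though, a healthier cell still cannot grow without the reporter, and a badly burdened strain will have a small window and rank low. Compounds that simply poison yeast should show up with your kinase-independent pair.

The remaining difficulty is that a dead mutant represents complete inhibition from the outset. Yeast pumps out many compounds, so real inhibition will often be partial, and a late endpoint can hide it. A culture doubling every four hours and saturating after six doublings finishes in one day. At half that rate it finishes in two, and by day three the wells look identical. Strains with equally good endpoint windows could thus differ greatly in sensitivity.

I would keep your four transformants, expression check and dead-mutant filter, with one adjustment: read growth repeatedly in 384-well plates, and rank the windows relative to replicate scatter just before each active strain plateaus. Take the best three and screen at those read times. I am fairly confident that they will report loss of catalysis, although inhibitors that never accumulate in yeast will go undetected.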